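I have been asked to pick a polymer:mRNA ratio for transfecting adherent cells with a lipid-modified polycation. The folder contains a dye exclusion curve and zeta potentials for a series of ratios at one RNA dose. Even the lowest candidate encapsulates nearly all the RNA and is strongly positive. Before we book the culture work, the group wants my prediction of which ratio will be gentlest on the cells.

Fully bound RNA can sit in micron-sized aggregates, even above +40 mV, because dispersal can take more polymer than binding. So I cannot call the lowest ratio gentlest yet. Aggregates probably settle onto cells, which could make it both the most toxic and the strongest expresser. I need diameters first, especially at low ratios, after our real complexation time. I will remake anything aggregated at about pH 5.4, keeping both amounts fixed and including buffer-only and polymer-only controls. Smaller particles with recovered viability would implicate aggregation, though pH may change other things too.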